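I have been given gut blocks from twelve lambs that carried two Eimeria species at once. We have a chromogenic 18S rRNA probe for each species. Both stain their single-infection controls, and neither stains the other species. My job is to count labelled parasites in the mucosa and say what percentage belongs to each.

I need an independent total first, because probes that pass those controls can still miss parasites in mixed infections. Losses may vary between lambs, so every block gets a genus-wide probe on the section between the two species sections. In matching areas I will measure species densities A and B and genus density G. If A + B matches G within the variation of repeated genus sections, I can use A/(A + B). If it falls short, I will report A/G, B/G and an unassigned fraction, 1 − (A + B)/G, which I will not share out.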